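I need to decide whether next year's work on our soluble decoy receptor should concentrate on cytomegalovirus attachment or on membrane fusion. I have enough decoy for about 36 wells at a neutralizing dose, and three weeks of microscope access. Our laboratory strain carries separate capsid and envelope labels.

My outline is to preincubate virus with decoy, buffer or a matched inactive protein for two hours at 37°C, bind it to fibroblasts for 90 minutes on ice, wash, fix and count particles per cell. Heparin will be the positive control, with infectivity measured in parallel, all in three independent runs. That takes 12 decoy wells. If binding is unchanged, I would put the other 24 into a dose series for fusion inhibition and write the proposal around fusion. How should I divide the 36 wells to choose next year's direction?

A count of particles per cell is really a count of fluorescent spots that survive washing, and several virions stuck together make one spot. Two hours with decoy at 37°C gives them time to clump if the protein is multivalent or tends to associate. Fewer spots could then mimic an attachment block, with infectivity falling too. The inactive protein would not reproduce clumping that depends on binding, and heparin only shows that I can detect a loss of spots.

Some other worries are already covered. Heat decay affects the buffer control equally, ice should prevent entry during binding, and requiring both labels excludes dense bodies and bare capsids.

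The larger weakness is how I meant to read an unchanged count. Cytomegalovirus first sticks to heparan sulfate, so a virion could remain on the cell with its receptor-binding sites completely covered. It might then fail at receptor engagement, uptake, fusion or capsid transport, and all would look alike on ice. Could I even say that attachment was spared? If receptor engagement is what holds a virion firmly at 37°C, and chilling suppresses it, then my cold controls would be merely tethered too. The decoy could weaken stable attachment without changing that comparison. I need to count particles at the temperature where infection happens.

Within each of the three runs, I'll split the preincubated mixtures among cold binding, infectivity and wells that receive virus directly at 37°C. The original outline takes 12 decoy wells and the warm arm another 12. There I'll count every capsid associated with a cell, inside or outside, and separately score the fraction that has lost its envelope. Spot brightness in the same images will check for clumping.

A lower warm count would point toward attachment even with normal binding on ice, and a lower penetrated fraction would point toward fusion or the uptake before it. Both may occur, so I'll compare their product with the loss of infectivity. The last 12 wells, and the proposal, go to whichever step contributes more.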